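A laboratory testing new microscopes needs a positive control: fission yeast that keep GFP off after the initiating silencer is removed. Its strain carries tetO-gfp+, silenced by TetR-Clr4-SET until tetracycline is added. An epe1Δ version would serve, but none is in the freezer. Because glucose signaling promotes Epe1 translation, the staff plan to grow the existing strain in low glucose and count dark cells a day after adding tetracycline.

Low glucose cannot substitute for epe1Δ here. Like git3Δ, it increases spreading at a native boundary yet weakens this reporter's silencing before tetracycline. Slower division can also prolong darkness. The evidence is limited, so first compare untreated GFP distributions with silenced wild type in normal glucose and an unsilenced control. If the distribution is shifted, report defective initial silencing and leave inheritance unresolved. Dividing the final dark fraction by the initial one cannot equalize the starting chromatin. For the positive control, obtain epe1Δ, which starts properly silenced.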